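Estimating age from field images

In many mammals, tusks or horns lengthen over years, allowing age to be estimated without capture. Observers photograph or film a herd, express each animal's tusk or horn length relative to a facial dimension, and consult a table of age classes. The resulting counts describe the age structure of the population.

An apparently good profile often contains unnoticed tilt, which foreshortens the structure and makes its owner seem younger. Always inspect a sequence of frames for each individual, and measure the one showing the structure most nearly perpendicular to the line of sight.

When only isolated photographs exist, pool ages into about three groups and declare the probable downward bias. Broad groups suffer much less because they have fewer boundaries to cross. Error rates are poorly established, so check them where possible by scoring some filmed animals on both first and best views.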